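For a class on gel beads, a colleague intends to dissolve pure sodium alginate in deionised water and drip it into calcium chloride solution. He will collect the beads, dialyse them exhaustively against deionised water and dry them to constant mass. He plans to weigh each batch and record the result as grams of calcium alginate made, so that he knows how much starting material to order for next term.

Weighing is the right measurement here. A calcium precipitate's weight becomes suspect when it comes from a crude seaweed extract. Sugar kelp extracted in 0.01 M acid or alkali, for instance, gives pellets with little mannuronic acid and more fucose, whose weight is apt to overstate alginate. His beads start from pure alginate, so no fucoidan or other kelp material is present, and dialysis removes free salt before drying. Sugar analysis would add nothing useful to his order. He should weigh the dried beads and record them as calcium alginate, as planned.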